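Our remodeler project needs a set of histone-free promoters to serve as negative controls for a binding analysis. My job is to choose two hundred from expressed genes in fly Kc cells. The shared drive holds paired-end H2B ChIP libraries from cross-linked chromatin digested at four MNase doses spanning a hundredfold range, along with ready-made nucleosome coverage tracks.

Before choosing anything, I must extract fragments under 140 bp from the lightest digest and normalize them to counts per million of that size class alone. Fragile nucleosomes are already cut that short, so they drop out of nucleosome-sized tracks and drown in all-size ones. Roughly a quarter of expressed fly promoters may carry one. Picking the deepest troughs could fill my controls with possible remodeler substrates.

I'll call short-fragment peaks with at least five fragments, keeping those clear of ordinary nucleosomes or at least fourfold above the separately normalized 140–200 bp signal. Then I'll regress log2(short CPM + pseudocount) on log2(dose) and correct the slopes for GC. A strongly fading peak within 200 bp upstream of the start site disqualifies that promoter.

My controls must be low in both size classes. Since I'm relying on absence, I'll check that light-digest short fragments × 170 / mappable genome size comfortably exceeds 1.3. Even then, I'll label the set "no histone signal detected," because a missing call doesn't prove vacancy.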